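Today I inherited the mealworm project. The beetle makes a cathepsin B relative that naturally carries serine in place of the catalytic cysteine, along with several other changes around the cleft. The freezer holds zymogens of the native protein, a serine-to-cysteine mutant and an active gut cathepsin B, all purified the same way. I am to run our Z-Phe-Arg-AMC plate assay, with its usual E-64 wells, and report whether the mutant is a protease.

I need to settle what counts as a yes. Our usual requirement that E-64 abolish the signal could reject a working enzyme, because replacing the nucleophile leaves the rest of that altered cleft unrepaired. My deciding comparison will be the mutant against its identically treated parent.

The mutant might also digest itself during our normal activation. I will use immobilized pepsin at pH 4 and room temperature, sampling closely over the first few minutes. Each sample gets 10 µM pepstatin A, a spin to remove the beads and an immediate assay. I will then work at the activity peak.

I will call it restored if initial rates reproducibly rise with processing and enzyme concentration while the parent and a pepsin-only mock stay at background. A gel must show that the parent was processed and survived, and protein digestion with pepstatin present will provide confirmation. Similar activity in the parent would suggest contamination.

Evidence for inhibitor resistance in such mutants is thin, so I will titrate E-64 against equally aged vehicle controls. Weak inhibition will not change a positive verdict.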